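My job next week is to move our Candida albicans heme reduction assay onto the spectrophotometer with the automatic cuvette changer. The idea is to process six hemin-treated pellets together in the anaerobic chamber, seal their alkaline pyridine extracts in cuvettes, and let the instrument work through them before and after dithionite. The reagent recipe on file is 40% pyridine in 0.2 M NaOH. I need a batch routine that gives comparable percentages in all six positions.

I must extract the pellets with 10% pyridine in 0.2 M NaOH. With the recipe on file, the ferrous signal from these cells climbs over time. That would inflate reduction, and the wait for a turn in the beam could look like a difference between samples. A 10% extraction stays fairly constant, which is what a queue needs.

I'll make both strengths that morning, leave out ferricyanide and deoxygenate for 1–2 hours. Each pellet can have 600 µL of the weaker one for 1–2 minutes before a full-speed spin. To keep pace, I'll preload six tubes with 125 µL of PBS and 375 µL of the stronger one. Adding 500 µL of cleared extract then makes 20% pyridine.

The caps have to go on inside the chamber, as a minute in air is enough to lower the peak. I'll program four passes over 500–600 nm within 15 minutes, then add dithionite and run the rack again. For each position, I'll correct for blank and baseline and report 100 × A557 before dithionite / A557 after.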